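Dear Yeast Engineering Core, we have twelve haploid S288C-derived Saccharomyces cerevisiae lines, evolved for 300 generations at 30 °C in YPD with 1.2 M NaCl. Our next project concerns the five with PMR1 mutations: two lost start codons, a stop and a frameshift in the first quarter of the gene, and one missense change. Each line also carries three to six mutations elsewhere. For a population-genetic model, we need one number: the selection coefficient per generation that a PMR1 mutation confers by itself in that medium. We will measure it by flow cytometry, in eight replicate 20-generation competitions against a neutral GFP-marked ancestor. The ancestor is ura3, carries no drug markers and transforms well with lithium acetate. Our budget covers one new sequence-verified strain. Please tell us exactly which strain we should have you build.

Four of the five mutations should abolish or severely reduce Pmr1 function, so a loss-of-function allele is the sensible representative. The missense change could retain activity, and the lost starts might allow initiation downstream. An evolved line will not serve, because its three to six other mutations would contribute to the measurement.

The routine build would replace PMR1 with a selectable cassette. But that strain would compete against an ancestor with no such cassette, and I would be assigning the whole fitness difference to PMR1. URA3 would restore uracil prototrophy, which can affect growth even in YPD. A drug marker avoids that, but could carry its own cost in 1.2 M NaCl. Eight replicates would only measure any bias more precisely, and there is no budget for a marker-only control. The reference's GFP is stated to be neutral, so I can let that go.

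Would a markerless deletion solve it? It removes the cassette, but the 3′ end of PMR1 overlaps HUR1 on the opposite strand, so deleting the whole coding sequence changes something the early mutations leave alone. That might be harmless, but I have no need to risk it.

The evolved early stop avoids both problems. Could it leave a working pump? Truncation in the first quarter removes the catalytic machinery and most of the membrane helices, so substantial activity is unlikely, and any slight readthrough belongs to a mutation that actually arose. It is also practical to build, since a readily transformed ura3 strain allows URA3 integration followed by excision on 5-FOA.

I am confident in the choice. Have us build the unlabelled ancestor carrying exactly the evolved PMR1 early stop mutation at its native locus, still ura3, with no remaining marker, scar or additional substitution.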